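Dear colleague,

When is a second opinion really the first one repeated?

Antibodies bought from different companies can all light up the same wrong band on a protein blot. They probably recognise overlapping stretches of their target and so share a cross-reaction, whatever the labels on the tubes say.

Conversely, two antibodies can both miss a repeat protein in mouse tissue that is detectable in denatured extracts, possibly because its shape hides it. Whether the verdict is present or absent, a common dependence makes it look safer than it is.

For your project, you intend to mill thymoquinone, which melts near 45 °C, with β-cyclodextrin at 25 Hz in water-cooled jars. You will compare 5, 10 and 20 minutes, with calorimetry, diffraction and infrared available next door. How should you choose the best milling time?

Those instruments are your different suppliers. Each would reward the disappearance of crystalline drug, whether it had been included, degraded or lost. You might therefore select the most damaging time as the best.

Lipoic acid, another low-melting compound, can lose about 40% during short, cooled milling and still look well complexed. I can't say that thymoquinone will, so find out first. Assay several fresh portions from each time by HPLC, beside an unmilled blend, and check any shortfall with longer extraction and jar rinses. Choose a time at which crystallinity has gone but content has held. If there is none, lower the energy or compare freeze-drying by recovery.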